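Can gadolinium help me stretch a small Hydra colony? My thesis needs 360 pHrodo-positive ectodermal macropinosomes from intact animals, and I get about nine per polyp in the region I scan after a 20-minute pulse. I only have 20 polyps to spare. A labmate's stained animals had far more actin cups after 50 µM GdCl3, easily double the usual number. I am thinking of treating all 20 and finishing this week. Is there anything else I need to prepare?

Best answer: You need another 20 polyps. Work from your untreated yield, so that 360 vesicles at nine per animal means 40 animals, with or without gadolinium. Your present stock should get you about halfway.

Your labmate's staining is believable, and the treatment is useful for anyone collecting cups. You are collecting sealed, filled vesicles, though, and those do not detectably increase in intact Hydra at that dose and pulse length. A cup that hangs around longer or collapses without closing still appears in a stained specimen. Poor acidification might also keep some vesicles dark with pHrodo, and the cause remains unsettled.

The uptake data are sparse and cannot rule out a slight benefit. Checking properly takes at least three independent preparations of about ten animals per condition, analyzed with animals nested within preparations. You would pulse treated and control animals together, wash, relax them in 2% urethane and image immediately because it is cytotoxic. That costs more polyps than you hope to save, so I would grow the colony and keep a running vesicle count.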